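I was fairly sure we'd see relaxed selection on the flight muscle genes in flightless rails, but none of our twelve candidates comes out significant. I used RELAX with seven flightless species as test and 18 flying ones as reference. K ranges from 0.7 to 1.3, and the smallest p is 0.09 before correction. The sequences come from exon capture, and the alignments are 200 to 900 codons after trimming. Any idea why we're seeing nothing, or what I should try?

My best bet is low power. Flightless rails mostly arose recently, so their branches carry few substitutions, and flight may have been lost only partway along each. Multiply the summed test branch lengths by alignment length in nucleotides. If that gives only a handful of changes per gene, RELAX has little to work with.

The genes may also still be constrained, since most flight muscle genes also work in the legs or heart. Confidence intervals on K help separate these explanations: wide ones mean you can't tell, while tight ones around 1 argue against strong relaxation. Less likely, the setup is diluting the signal, so check that no flying ancestors are labelled as test and that capture or trimming hasn't dropped divergent exons or sequences with stops.

Next I'd concatenate the twelve genes, run RELAX and a simpler two-ratio codeml model, and do the same for any unrelated captured genes. That comparison matters because small island populations can have raised dN/dS throughout the genome. Then simulate about 100 alignments with your tree and gene lengths at K = 0.5 to see how often you'd detect it.

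If power is poor, add genes or independent losses of flight. If it's good, you have a reportable negative result, and regulatory change is the next place to look.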